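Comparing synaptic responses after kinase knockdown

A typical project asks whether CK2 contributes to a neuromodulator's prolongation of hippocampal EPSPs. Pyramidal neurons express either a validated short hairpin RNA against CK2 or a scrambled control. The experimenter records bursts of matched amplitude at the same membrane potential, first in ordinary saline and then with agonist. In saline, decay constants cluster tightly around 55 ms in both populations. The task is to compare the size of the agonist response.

The conventional normalized comparison suits these data. For each neuron, average several sweeps from each period, fit the decay over a consistent window, and divide the time constant in agonist by that in saline. Report the difference between knockdown and control ratios with a confidence interval, allowing for cells that came from the same animal. A reduced response after knockdown supports a contribution from CK2 to EPSP prolongation.

Such ratios become unreliable when a treatment changes the starting point. Pharmacological CK2 inhibitors, notably TBB, can broaden EPSPs even when SK channels are blocked. An agonist may then add little further slowing although it still suppresses SK current, and normalization makes this look like an interrupted pathway. Under those conditions, the test must rest on apamin-sensitive current.

Here, both populations begin near 55 ms. The manipulation has left baseline decay intact, so the ratios can be read at face value without changing assays. The literature on CK2 and EPSP decay is not uniform, and readers should inspect the raw starting values in their own system before treating it the same way.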